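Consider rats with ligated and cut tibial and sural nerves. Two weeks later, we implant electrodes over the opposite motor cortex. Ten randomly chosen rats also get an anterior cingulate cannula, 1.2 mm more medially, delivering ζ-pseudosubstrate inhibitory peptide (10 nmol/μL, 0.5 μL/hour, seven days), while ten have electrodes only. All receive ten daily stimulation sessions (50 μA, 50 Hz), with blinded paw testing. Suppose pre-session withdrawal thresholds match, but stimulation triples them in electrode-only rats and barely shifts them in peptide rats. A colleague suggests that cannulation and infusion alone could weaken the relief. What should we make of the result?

The groups differ in hardware and fluid as well as peptide. A cannula causes local gliosis, its cement could disturb the electrode, and backflow could shunt current. However, 0.5 μL/hour is only about 8 nL per minute, which tissue ordinarily clears, and scarring typically extends a few hundred micrometres, well short of 1.2 mm. These effects might trim the relief, but nearly abolishing a threefold response would require substantial damage or electrode failure in most rats. That is unlikely, and matching pre-session thresholds give no hint of gross impairment.

The peptide's other actions deserve more weight. It is cationic, usually myristoylated, and supplied at 10 mM, roughly a thousand times its active concentration on cells. It can inhibit other PKC isoforms and disturb membranes and excitability, and over seven days some could reach the neighbouring motor cortex. This limits claims about its target and site, although these would still be effects of the peptide.

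The likeliest reading is that the peptide largely blocks stimulation-induced relief, with cannulation and infusion contributing little. A vehicle-infused group would confirm that. Attributing the block specifically to cingulate PKMζ would additionally require histology, a check on spread and an independent means of suppressing the kinase.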